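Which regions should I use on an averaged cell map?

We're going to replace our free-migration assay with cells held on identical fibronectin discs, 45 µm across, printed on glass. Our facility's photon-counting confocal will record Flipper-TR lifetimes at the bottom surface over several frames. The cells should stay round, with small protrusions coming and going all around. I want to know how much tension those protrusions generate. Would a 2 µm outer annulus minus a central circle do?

Your annulus sits exactly on the strip that reads high even in actin-arrested cells. That rim is 1–2 µm wide, so your subtraction could overstate the effect of protrusion or suggest one that isn't there. By comparison, the protrusion-driven gradient in polarized migrating cells extends beyond 10 µm.

Plot lifetime inward from protruding and retracting segments, using 0.2 µm/min to classify them. Don't simply subtract those curves. Round, unpolarized cells have no distinct rear profile, so both may keep falling, and subtraction could erase a real gradient.

Identical discs give you a workable reference. Treat patterned cells for 30 minutes with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, then image with unchanged settings. Align the discs and average each condition at every position as Σ(nτ)/Σn, with n the photon count and τ the mean arrival time. Subtract the arrested map from the untreated map. A little rim may survive, so judge the effect of protrusion from the broad radial trend further inside the difference map.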